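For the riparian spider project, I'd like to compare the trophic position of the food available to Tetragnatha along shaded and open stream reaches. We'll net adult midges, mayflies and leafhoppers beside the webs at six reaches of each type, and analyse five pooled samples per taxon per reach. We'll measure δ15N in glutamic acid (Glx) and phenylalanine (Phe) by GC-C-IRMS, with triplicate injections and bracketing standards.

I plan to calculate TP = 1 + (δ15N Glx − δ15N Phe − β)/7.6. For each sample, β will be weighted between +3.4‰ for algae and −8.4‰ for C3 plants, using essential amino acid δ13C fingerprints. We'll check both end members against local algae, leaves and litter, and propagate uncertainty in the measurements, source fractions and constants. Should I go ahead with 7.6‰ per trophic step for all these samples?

Shade will probably shift the midges and mayflies from algae towards leaf litter, and that could easily masquerade as a change in trophic position, since your two β values are about one and a half steps apart. Weighting β for each sample against local end members deals with that. Litter also brings fungi and bacteria, which can add trophic steps before an insect eats it. That would be a real feature of the shaded food chain, so it is no reason to alter 7.6.

Diet quality and metamorphosis can affect enrichment, but you are sampling adults of the same groups at both kinds of reach, so much of any life stage effect should cancel. These insects also sit only about one step above the producers. If the true enrichment were 6.6‰, a herbivore would come out at 1.87, an error your propagated uncertainty can accommodate. I see no basis for assigning separate values by reach type, though a contrast of a tenth of a step would be weak evidence.

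The leafhoppers need more thought, because they get their amino acids differently. Sap is poor in essential amino acids, and sap feeders obtain much of their supply, including phenylalanine, from bacterial symbionts. The nitrogen still comes from the plant, so this need not upset the usual spacing between Glx and Phe, although it could. The carbon skeletons, however, are built by bacteria, so their δ13C fingerprint may match neither leaves nor algae. Your mixing model could then assign an algal share to an insect that feeds entirely on land plants. A spurious share of 20% would move β by about 2.4‰ and lower TP by about 0.3. Checking local end members wouldn't prevent this, and it could bias the reach comparison if the leafhopper species change with the bank vegetation.

So yes, go ahead with 7.6‰ throughout. I'm fairly confident about it for midges and mayflies, and somewhat less so for leafhoppers. For those, fix β at the terrestrial plant value instead of using the fingerprints, and check that they come out near 2 in both reach types before combining taxa. They are known herbivores, so a clear departure would point to a calibration problem.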